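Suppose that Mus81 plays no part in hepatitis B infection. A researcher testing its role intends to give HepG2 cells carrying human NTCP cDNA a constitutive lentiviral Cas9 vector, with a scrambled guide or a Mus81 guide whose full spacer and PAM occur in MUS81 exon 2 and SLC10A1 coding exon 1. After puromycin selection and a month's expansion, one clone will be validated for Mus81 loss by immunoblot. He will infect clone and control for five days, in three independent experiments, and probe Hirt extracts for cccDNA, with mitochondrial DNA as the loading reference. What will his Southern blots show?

I'll picture the cell once the vector arrives. Cas9 loads the guide and cuts wherever it finds the spacer and PAM. One site is in MUS81, but another is in SLC10A1, which encodes NTCP, the hepatitis B receptor. Because that site is in coding sequence, the NTCP cDNA carries it too.

Random off-target damage would rarely hit something essential for infection, but this is a perfect match in the entry receptor. Could spare transgene copies or in-frame repairs save it? Possibly, but Cas9 stays on for a month, recutting any intact site, and a clone that has lost Mus81 has clearly had active Cas9. Most or all NTCP copies are probably disrupted. The Mus81 immunoblot won't reveal this, so the virus will meet a cell it can barely enter.

I expect a clear cccDNA band in the scrambled control and a faint or absent one in the clone, with similar mitochondrial DNA signals, in all three experiments. That would falsely suggest that Mus81 is required. He should use guides that don't match SLC10A1 and confirm surface NTCP by preS1 peptide binding. In this clone, guide-resistant NTCP should restore cccDNA, whereas restoring Mus81 should not.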